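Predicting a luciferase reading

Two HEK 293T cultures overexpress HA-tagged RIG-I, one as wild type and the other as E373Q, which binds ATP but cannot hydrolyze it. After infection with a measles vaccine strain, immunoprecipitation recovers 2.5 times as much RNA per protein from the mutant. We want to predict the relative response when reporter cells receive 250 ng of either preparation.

Every recovered RNA occupied part of a limited protein pool. Let S be stimulatory RNA per protein and Y total RNA per protein, both relative to wild type. Relative activity per mass is then A = S/Y.

Assuming S = 1 gives A = 0.4. However, E373Q apparently remains occupied by abundant host duplexes, excluding viral RNA. S therefore collapses, and the reading should approach background.

Measure A against wild-type dilutions after subtracting control-pulldown background, then calculate S = 2.5A, reporting an upper bound if activity is undetectable. Because displacement is inferred, quantify input and bound viral RNA.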